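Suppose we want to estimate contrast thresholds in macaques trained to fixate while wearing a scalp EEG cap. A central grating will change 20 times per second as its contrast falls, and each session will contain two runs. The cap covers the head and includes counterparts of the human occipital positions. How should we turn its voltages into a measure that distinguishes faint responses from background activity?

Write each voltage as V = S + N, a stimulus response plus noise. Subtracting a reference R gives

V − R = (S − S_R) + (N − N_R).

A reference helps when it shrinks the noise term proportionally more than the response. A whole-head average preserves most of a focal response, but may leave local noise uncanceled or bring in distant artifacts. This suggests a nearby reference:

R = (O1 + O2 + Oz + POz + Iz)/5.

If M is the mean of the four neighbors, then R = (Oz + 4M)/5, so Oz − R = 0.8(Oz − M). Since z = (amplitude − noise mean)/noise standard deviation, the 0.8 divides out, and including Oz is harmless. The five re-referenced signals sum to 5R − 5R = 0, so score them individually.

This noise argument is the likely explanation for the higher z-scores and better within-session repeatability that the cluster gives in healthy young humans. For macaques, process the same runs with both references and compare z-scores, failed thresholds and agreement between runs. Use the cluster if z rises with at least equal agreement, and otherwise use the whole-head average.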